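Anything attached to a protein can get between it and its partners, however healthy the protein looks. Some rhodopsins are light-driven pumps, tested by recording current from frog egg cells. A tag joined directly to the C-terminus can silence a perfectly good pump, possibly by obstructing it or keeping it from the surface.

Likewise, the A2A adenosine receptor, given a bulky tag on its inner tail, binds blockers normally but needs far more stimulant to signal. The tag probably crowds its signalling partner. In both cases, a construct's weakness passes for the protein's.

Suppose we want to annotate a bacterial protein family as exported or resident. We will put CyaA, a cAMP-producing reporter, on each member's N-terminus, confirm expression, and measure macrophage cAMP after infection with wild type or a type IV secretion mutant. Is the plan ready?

Each protein is represented by one tagged version, whose failure would be blamed on the protein. Delivery corresponds to current or signalling, and expression is as falsely comforting as blocker binding. We could annotate exported proteins as resident.

So it isn't ready. The receptor has a known safe end, but these proteins don't. Although type IV signals are usually C-terminal, some substrates travel efficiently only with CyaA there, and relatives can prefer opposite ends. Build both orientations for every member, test each in both strains, and call a negative from one orientation inconclusive, however well it is expressed.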